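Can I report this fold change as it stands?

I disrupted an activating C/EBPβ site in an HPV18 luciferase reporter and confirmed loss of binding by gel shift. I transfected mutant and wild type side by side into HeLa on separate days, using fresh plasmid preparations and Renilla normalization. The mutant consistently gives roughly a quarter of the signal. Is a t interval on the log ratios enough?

Yes. Trouble arises when the host cannot activate through the site. In C33A, possibly owing to low BRM and BRG1, such mutants can resemble wild type even though overexpressed C/EBPβ stimulates the promoter. You used HeLa, and your binding-deficient mutant already shows that the site works there.

Take one log2 ratio per day, calculate mean ± t × SD/√n with n − 1 degrees of freedom, and back-transform. Report it as the effect in HeLa. Experience varies among labs, so check again before extending it to other cells.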